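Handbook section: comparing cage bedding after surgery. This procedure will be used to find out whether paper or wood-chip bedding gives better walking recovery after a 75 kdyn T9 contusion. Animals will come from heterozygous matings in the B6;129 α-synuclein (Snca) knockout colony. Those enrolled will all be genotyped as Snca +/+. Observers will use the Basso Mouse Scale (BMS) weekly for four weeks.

The usual approach is to compare drug-free BMS scores, and its weakness is that walking need not reflect surviving tissue. That matters in this colony's knockouts, which step worse than controls after this contusion despite keeping more axons just above the lesion centre. Judging protection in them takes histology as well, and revealing their unused stepping capacity takes a dopamine agonist challenge.

Every mouse here has two intact Snca copies, so no knockout is being compared with a control. The question is also about unaided walking, which BMS measures directly.

1. Randomize cages to bedding, spreading litters and sexes across both types, so that family differences do not favour either.
2. Score each mouse before surgery to establish its starting point.
3. Have two blinded observers score it weekly for four minutes in the same open field, away from its cage, so that bedding cannot reveal its group.
4. Compare recovery curves, accounting for shared cages, because bedding is assigned by cage.

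Choose the bedding from those ordinary scores, with no drug challenge or added histology.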